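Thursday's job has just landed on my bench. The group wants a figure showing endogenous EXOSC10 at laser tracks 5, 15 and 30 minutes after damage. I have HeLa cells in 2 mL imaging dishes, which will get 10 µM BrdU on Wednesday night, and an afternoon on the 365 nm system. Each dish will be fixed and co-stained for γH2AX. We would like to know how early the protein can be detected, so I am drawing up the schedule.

A track becomes visible when enough mobile protein collects on damaged chromatin to stand out. EXOSC10 is mostly parked in nucleoli, so the mobile supply is probably small and the competing signal is very bright. A blank at five minutes would tell me little.

My schedule therefore starts an hour before each irradiation, with 2 µL of 40 µM actinomycin D per dish. The resulting 40 nM suppresses RNA polymerase I and lets EXOSC10 spread through the nucleoplasm. I won't raise the dose to save time, because blocking polymerase II as well would impair recruitment. I'll stagger the additions so that every dish reaches the laser after the same hour, and put the drug in the imaging medium too.

The 30-minute dish is my anchor, since stripes are expected then. I also need unirradiated dishes with and without drug, to check redistribution and background γH2AX, and one irradiated without drug. I'll count EXOSC10-positive γH2AX tracks in 20–30 cells per dish over three runs. The legend must say that timing may differ in untreated cells.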